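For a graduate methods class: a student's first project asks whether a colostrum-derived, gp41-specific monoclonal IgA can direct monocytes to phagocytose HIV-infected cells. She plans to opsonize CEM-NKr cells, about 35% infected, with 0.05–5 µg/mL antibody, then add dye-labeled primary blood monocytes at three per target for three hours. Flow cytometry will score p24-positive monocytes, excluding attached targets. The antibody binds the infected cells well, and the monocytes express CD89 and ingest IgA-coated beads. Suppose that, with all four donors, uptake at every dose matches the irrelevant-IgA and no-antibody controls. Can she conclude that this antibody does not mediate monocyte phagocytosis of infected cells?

I need to know whether this assay would have registered phagocytosis had it occurred. The dose seems reasonable: 5 µg/mL is about 30 nM for monomeric IgA, the titration spans a hundredfold, and binding is established. Target supply also looks adequate. With 35% infected and three monocytes per target, there is about one infected cell per nine monocytes, so whole-cell uptake could make at most about 12% of monocytes positive. If a tenth of infected targets were eaten, though, I would be looking for about one percentage point. Flow cytometry can count that, provided background from free virions and debris is low and steady.

Four donors make an individual defect unlikely, and CD89 expression with bead uptake shows that the receptor pathway works. But how far do the beads take me? Assuming they are the usual micron or two across, a CEM cell of roughly 12 µm has hundreds of times their volume or more, and is nearly as large as the monocyte itself. Engulfing it requires far more membrane and sustained receptor engagement, against a surface where Env is probably much sparser than IgA on a bead. Three hours is ample for beads, but fresh monocytes might ingest very few whole cells in that time whichever antibody coated them. Results differ between labs, though, on how well monocytes take up infected CEM cells.

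The readout is also untested. Nibbled membrane may carry little p24, ingested p24 can be digested, and excluding attached targets could discard partly completed engulfment. The beads test none of this, and the two negative controls only establish the floor. An inactive antibody and an assay unable to detect cell uptake would give the same flat curves.

So I would not accept her conclusion, because the risk of a false negative is substantial. She can report no detectable increase under these conditions. To go further, she should repeat it alongside an antibody known to drive uptake of these infected cells, ideally an IgA, with the same donors and p24 gating. Only if that works does her negative result say much about her antibody.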